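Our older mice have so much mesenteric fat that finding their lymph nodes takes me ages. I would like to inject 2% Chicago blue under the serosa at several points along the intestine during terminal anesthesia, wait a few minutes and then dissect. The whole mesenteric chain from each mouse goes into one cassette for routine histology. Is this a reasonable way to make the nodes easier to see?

Yes, go ahead with Chicago blue. Its spread matters when you must match one short gut segment to its node, a job for Chinese calligraphy ink. You are collecting the entire chain, so coloring several nodes at once helps you.

Expose the mesentery, inject about 10 µl at each point with a fine needle held flat, and look for a small subserosal pocket. Allow a few minutes, then follow the blue vessels into the fat. Remove the complete chain, including any nodes that remain pale, and fix it as usual.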